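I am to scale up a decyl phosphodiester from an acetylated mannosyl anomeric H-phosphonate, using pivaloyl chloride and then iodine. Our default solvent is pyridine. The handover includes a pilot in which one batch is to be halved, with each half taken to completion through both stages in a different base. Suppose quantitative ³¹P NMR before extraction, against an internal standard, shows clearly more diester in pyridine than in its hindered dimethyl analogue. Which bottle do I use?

The pilot measures the diester itself, from a shared batch and before any extraction losses, and that settles my choice. An anomeric H-phosphonate does make me pause, because the axial, disiloxane-protected 4-azidoarabinosyl one can give a major N-glycosyl pyridinium by-product. For that sugar I would start in 2,6-lutidine. But a change of base is judged by how much diester it delivers, and my mannose delivers more in pyridine, whether or not some adduct accompanies it. I will keep pyridine for both stages of the large run.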